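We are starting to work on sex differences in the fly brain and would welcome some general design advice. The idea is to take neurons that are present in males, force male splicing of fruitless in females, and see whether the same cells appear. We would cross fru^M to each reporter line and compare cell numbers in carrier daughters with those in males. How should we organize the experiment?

Organize it around both fru alleles, and make fru^M/fru^4-40 females your test of sufficiency. Carrier daughters with a wild-type second allele can understate what fru does. Male-specific Tk-GAL4 neurons are fully specified over the deficiency but only partly over wild type, despite one FruM-producing copy in either case. This is established for that one class, so compare the two female genotypes for each of yours.

Put fru^4-40 into the reporter lines first, recombining third-chromosome transgenes as needed. Include females lacking fru^M, males that are +/+, +/fru^4-40 and fru^M/fru^4-40, and fru^F/fru^4-40 males to test necessity. For intersectional labeling, choose a recombinase outside the locus, such as Otd-nls:FLPo, because fru^FLP itself reduces fru function.

Recognize cells by projections and FruM staining, and record weakly labeled ones. Analyze counts per hemibrain by complete genotype with ANOVA and Tukey's test, then compare traced projection volumes in a standard brain.

A shortfall that disappears over the deficiency points to the allele combination. One that stays makes doublesex a more plausible contributor, as it is for P1 neurons.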